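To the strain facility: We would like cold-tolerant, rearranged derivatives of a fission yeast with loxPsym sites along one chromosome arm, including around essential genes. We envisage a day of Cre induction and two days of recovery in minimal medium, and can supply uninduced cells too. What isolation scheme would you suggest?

Your schedule allows several generations after a sometimes lethal treatment, enough for untouched cells to pull ahead. A similar pattern affects sugar-deficient hamster cell lines, where sugar-producing cells of uncertain origin can displace the mutants unnoticed. Here we might send you unrecombined survivors as rearranged strains. That problem occurs in ethanol-selected budding yeast, and needs checking in yours.

We would therefore not accept absence of uninduced colonies as evidence of rearrangement. Please add a nutritional marker that becomes active when Cre inverts it between wild-type loxP sites. After validating the switch, we will plate without that nutrient at a temperature that just stops the parent. PCR across loxPsym sites in random survivors, plus sequencing of several negatives, should then reveal what fraction is rearranged.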